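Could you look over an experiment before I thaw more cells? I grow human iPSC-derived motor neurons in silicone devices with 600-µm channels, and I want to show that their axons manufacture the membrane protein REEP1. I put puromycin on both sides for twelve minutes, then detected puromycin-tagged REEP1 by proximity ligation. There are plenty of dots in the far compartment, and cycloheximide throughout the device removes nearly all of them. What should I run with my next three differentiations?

The most useful change is to give puromycin to one side at a time. Crossing 600 µm in twelve minutes takes only about 0.8 µm/s, which fast transport can manage, and even slight export from the highly productive cell bodies could matter. Your cycloheximide control silences every source, so it cannot tell you which supplied the dots.

Split each differentiation into three conditions. Use equal pulses, keep less medium on the treated side, and fix straight away.

1. Give puromycin to axons only (A). Confirm that their cell bodies are virtually blank, or reject the device.
2. Give it to cell bodies only (S). Confirm that they label, then look for crossover into axons.
3. Pretreat axons with cycloheximide before axonal puromycin (B).

Count dots per tubulin-positive axonal area at matched distances. A above B supports axonal synthesis, and A above S strengthens the case. Use (S − B)/(A − B) as a rough gauge of crossover, shortening the pulse if it is large. Don't subtract S from A, since A has no labelled cell bodies. Finally, check that about 24 hours of axon-only REEP1 siRNA reduces the dots.

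The evidence for crossover is narrow and its mechanism unknown, so let your own S condition show how much occurs here.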